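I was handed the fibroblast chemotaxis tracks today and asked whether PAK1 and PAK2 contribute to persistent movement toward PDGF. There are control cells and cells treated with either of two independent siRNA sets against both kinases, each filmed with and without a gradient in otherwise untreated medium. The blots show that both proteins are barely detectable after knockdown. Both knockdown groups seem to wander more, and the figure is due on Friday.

PAK that has lost its kinase activity can still bind Rac and its other partners. That matters with kinase inhibitors or overexpressed kinase-dead mutants, because in fibroblasts the idle protein seems to gather as a scaffold and push PI3K signalling too high. Not every lab or cell line shows this, so with such data I would check phospho-AKT, cortactin rings and spreading, then see whether the defect outlasted PI3K co-inhibition.

These cells, though, have had the protein removed, and nobody added a drug or mutant. There is no pool of inhibited PAK to accumulate, so I have no reason to request PI3K inhibitor arms.

I will do the ordinary analysis. I will trim tracks to equal durations, divide net displacement by path length, and subtract each group's no-gradient value from its gradient value. Then I will compare knockdowns with controls across independent experiments, treating speed and alignment separately. If both siRNA sets reduce the response, I will write that PAK1 and PAK2, taken together, contribute to it. That claim concerns the proteins, since depletion removes binding and catalysis alike.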